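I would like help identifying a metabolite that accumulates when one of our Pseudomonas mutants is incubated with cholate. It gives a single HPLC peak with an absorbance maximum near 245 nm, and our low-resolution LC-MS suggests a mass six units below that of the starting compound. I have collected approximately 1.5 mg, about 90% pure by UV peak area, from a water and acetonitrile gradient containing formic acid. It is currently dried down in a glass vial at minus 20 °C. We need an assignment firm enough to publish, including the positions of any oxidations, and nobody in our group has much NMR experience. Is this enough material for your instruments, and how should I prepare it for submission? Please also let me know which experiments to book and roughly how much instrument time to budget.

Yes, 1.5 mg (about 3.7 µmol) should be enough for a publishable assignment, ideally at 500 or 600 MHz with a cryoprobe. Your data best fit Δ1,4-3-ketocholate, a known intermediate in Pseudomonas cholate degradation. The main alternative is a Δ4-3-ketone with a second ketone at C7 or C12, and a proton spectrum should distinguish them, since the first has three alkene protons and the second only one.

I would proceed as follows:

1. Reserve a few micrograms for high-resolution MS to establish the formula.
2. Dry the rest under high vacuum overnight to remove water and formic acid. Let the cold vial warm before opening it.
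3. Dissolve it in methanol-d4 from a fresh ampoule, using about 180 µL for a 3 mm tube or 550 µL for a 5 mm tube, and spin out any particles. Do this on the day, because protons next to ketones can slowly exchange.
4. Book 15 minutes for a proton spectrum first. UV purity misses cholate and other weak absorbers, so repurify if you see substantial contamination.
5. Book COSY (30 to 60 minutes), edited HSQC (1 to 2 hours) and HMBC (4 to 8 hours) to locate the double bonds, ketones and surviving hydroxyls. Ask for an HMBC carbon window reaching 230 ppm so that ketones aren't folded.
6. Add ROESY (3 to 5 hours) to support the stereochemistry alongside the proton couplings.

Budget about 16 hours on a cryoprobe, plus another night if your journal expects a direct carbon spectrum. With a room-temperature probe, allow two to three days and take the carbon shifts from HSQC and HMBC.

Please include your LC-MS and UV data and request help with assignment when booking. It is also worth submitting 5 to 10 mg of cholic acid in the same solvent, as the comparison makes it easy to see whether the C7 and C12 hydroxyls survive.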